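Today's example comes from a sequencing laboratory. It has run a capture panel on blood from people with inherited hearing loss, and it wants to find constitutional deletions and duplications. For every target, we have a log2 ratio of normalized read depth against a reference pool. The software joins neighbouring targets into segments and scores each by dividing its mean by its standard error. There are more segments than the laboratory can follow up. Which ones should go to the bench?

You may want to take the highest scores, but do the arithmetic first. With noise of 0.15, a real duplication over three targets scores 0.58 × √3 / 0.15, or about 6.7. A coverage drift of 0.32 over thirty targets scores nearly 12. Raise the bar, and you lose the duplication first.

So leave the score cutoff low, and admit segments down to two targets with an absolute mean above 0.3. Then ask whether individual targets look like a whole copy gained or lost, which means +0.58 or −1. Require a third of them to reach +0.5 or −0.8, and two if there are only three. The drift will usually fail. Have two people examine the plots, including uncalled genes, and verify anything reportable with another assay.

These numbers come from limited experience with CGH arrays. The arithmetic carries over, but you must test the cutoffs on your own small confirmed variants and refuted calls, relaxing them if true ratios are compressed. Never apply them to tumours or mosaics, where real shifts are shallow.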